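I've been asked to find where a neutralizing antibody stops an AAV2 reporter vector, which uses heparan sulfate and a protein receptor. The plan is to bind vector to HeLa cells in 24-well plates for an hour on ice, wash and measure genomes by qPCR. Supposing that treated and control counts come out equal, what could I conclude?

I would be judging a process by its easiest stage, and a damaged process can often get that far. Fly larvae with weakened hormone synthesis can complete one moult on extra cholesterol, probably using leftover enzyme activity, and then stall. Calling that rescue misplaces the defect.

My equivalent of that moult is sticking to cold cells. If the antibody allows tethering but prevents lasting attachment, I would overrate attachment and go hunting for a trafficking defect.

Equal counts on ice would not show that attachment is spared. A cytomegalovirus inhibitor can look inert there yet halve retained particles at 37°C. That is one case in another virus, so I can only suspect it here. I'll add a warm arm, initially trying 20 minutes with vector and 100 in antibody-containing medium, and count all cell-associated particles without stripping. Early samples should help distinguish poor retention from degradation. AAV has no envelope to lose, so I'll score uptake separately by staining capsids before and after permeabilization. Until then, I can write only that cold binding was not reduced and stable attachment was not tested.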